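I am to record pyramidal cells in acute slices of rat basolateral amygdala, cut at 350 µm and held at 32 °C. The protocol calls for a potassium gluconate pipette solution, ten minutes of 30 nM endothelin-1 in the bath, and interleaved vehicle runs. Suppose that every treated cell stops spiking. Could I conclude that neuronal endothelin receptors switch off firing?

I would be listening to one cell while dosing everything around it, at a strength I don't know the tissue can bear. When a treatment upsets whatever keeps a measurement going, the signal drops, and the drop passes for specific inhibition. I am reminded of deleting an inhibitory receptor subunit in the adult mouse hypothalamus. The neurons can eventually die, probably of overexcitation, so obesity credited to altered signalling may reflect a lesion.

My recording needs still, healthy tissue, and slices retain vessels that can contract. In mouse amygdala, endothelin-1 at 1 nM or more narrows them, recordings destabilize, probably through movement, and spikes disappear. I should suspect the same in rat, which would make me overstate inhibition. Vehicle constricts nothing, so those runs wouldn't warn me.

Silence at 30 nM therefore couldn't establish neuronal signalling. I need a dose below the vascular threshold. In mouse that means about 200 pM, where recordings last over 30 minutes and firing is only partly reduced. I'll try 50, 100 and 200 pM on fresh slices while imaging a large nearby vessel, and keep the highest dose that leaves it unchanged and holds series resistance within 15% of baseline for 30 minutes.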